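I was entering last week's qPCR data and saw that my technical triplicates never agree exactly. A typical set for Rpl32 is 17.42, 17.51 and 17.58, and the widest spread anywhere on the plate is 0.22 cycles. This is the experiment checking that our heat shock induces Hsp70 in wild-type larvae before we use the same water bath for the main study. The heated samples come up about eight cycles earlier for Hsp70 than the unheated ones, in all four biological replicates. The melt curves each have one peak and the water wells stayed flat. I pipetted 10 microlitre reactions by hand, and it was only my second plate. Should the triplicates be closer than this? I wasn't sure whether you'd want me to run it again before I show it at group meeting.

No, your triplicates are fine, and there's no need to run the plate again. Technical replicates never agree exactly, and a common rule of thumb is to accept a spread of up to about 0.5 cycles, with under 0.3 considered good. A worst case of 0.22 with hand-pipetted 10 microlitre reactions is good work, especially on a second plate.

The experiment has also answered its question. Eight cycles corresponds to roughly 250-fold induction, assuming near-perfect efficiency and similar Rpl32 values in both groups, whereas 0.22 cycles is only about a 16% difference. You saw it in all four biological replicates, with single melt peaks and clean water wells, so the bath is doing its job.

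For group meeting, average each triplicate, subtract the Rpl32 mean from the Hsp70 mean for each sample, and express the results relative to the unheated group. Plot the four biological replicates as individual points on a log scale, and base any error bars on those, since your n is four. I'd quote the fold change as approximate, because the low unheated baseline makes the exact figure sensitive to small differences.

Then go ahead with the main study, keeping the same temperature, timing, tubes and immersion depth.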